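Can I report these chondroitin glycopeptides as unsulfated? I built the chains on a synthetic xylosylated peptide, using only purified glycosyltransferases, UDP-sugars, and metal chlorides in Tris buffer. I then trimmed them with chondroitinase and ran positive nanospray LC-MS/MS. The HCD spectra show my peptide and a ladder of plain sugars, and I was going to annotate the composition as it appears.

Sulfated glycopeptides shed sulfate extensively in HCD but appear to keep most of it through gentle positive ionization. With material from cells or tissue, a plain sugar ladder can therefore mislead, and the count must come from the intact precursor.

Your reaction, however, contained neither a sulfotransferase nor the sulfate donor PAPS, so there was no sulfate to lose. Read the ladder as you planned, make the routine check that the precursor equals peptide plus sugars, and report the products as unsulfated. You need no additional run.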